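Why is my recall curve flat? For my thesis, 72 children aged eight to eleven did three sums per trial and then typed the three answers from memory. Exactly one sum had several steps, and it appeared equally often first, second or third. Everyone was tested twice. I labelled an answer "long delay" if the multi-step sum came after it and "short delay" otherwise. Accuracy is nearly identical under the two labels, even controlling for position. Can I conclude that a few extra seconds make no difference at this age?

Best answer: Not yet, because your labels also sort answers by the kind of sum they came from. Children tend to recall a multi-step answer worse, even though its holding period starts only when they finish calculating. All of those answers are in your "short delay" group.

Write your orders as LSS, SLS and SSL, with L for long and S for short. The forgetting you miss is roughly the long-sum cost multiplied by the gap between groups in their fraction of L answers. That means the full cost at position one and half at position two.

Start by scoring memory against each child's original responses, including miscalculations. Make a table of position by own length by number of later long sums. Only cells agreeing on position and own length give a usable delay contrast. For you, that leaves the middle answer in LSS versus SSL. Drop the other delay contrasts.

Next, with position as a factor, fit:

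logit(probability correct) = child intercept + position + session + b × own sum is L + d × later L sums.

The own-sum penalty is b, and forgetting is d. Swap in measured later solving time if you want it per second. Now leave b out. If a negative d flattens or changes sign, that points to masking.

Also ask whether children mistakenly type intermediate totals more often than other numbers equally near the answer. That would support competition from those totals, which is so far only a conjecture. Inspect results by position and testing occasion before pooling, because order effects can vary with both.

Your surviving contrast still differs in what came before the middle answer. To resolve that, collect all eight orders from SSS to LLL, counterbalanced across sessions, so that each length varies independently. Any forgetting you then find will reflect the extra interference as well as the extra seconds.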